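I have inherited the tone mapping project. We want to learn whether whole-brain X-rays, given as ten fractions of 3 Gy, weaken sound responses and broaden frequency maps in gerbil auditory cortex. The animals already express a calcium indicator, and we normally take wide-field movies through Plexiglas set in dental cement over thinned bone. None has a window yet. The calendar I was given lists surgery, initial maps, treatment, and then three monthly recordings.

What else would make a map weaker and broader? A hazy window would, and this much radiation can degrade a cemented Plexiglas implant. I measure aΔF/(aF₀ + B), with a for transmission and B for background. Dimming cancels only when background is negligible, and blur spreads each response into its neighbors. The initial maps would precede the damage and sham windows would escape it, so both comparisons would blame the cortex.

I need the windows to go on after the X-rays, even though that costs me the initial maps.

First, I will randomize age-matched gerbils to irradiation or anesthesia alone. The unirradiated group becomes my reference.

Second, I will give the ten weekday fractions with nothing implanted, counting the last as day 0.

Third, I will implant both groups around days 7 to 14. That interval is unvalidated, so scalp condition and weight will decide.

Fourth, I will let them recover, spend a week on head fixation training, and record both groups near days 28, 56 and 84. That keeps animal and window ages matched.

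Fifth, I will save raw fluorescence, reflectance and a vessel image at fixed settings every time. I will correct for hemoglobin absorption before comparing maps, power spectra and correlations. If the calcium signal falls equally at all temporal frequencies, I will suspect optics. If particular bands fall while remaining above the noise floor, biology is more likely. Real injury is quite possible, so I should not dismiss every decline.

The evidence for window damage is slight and comes from mice, with no established size, mechanism or dose threshold. If the team insists on paired maps, I must first show that irradiated and sham windows stay optically equivalent on living gerbils for all three months. Irradiating a spare piece of acrylic would not test the assembled implant.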